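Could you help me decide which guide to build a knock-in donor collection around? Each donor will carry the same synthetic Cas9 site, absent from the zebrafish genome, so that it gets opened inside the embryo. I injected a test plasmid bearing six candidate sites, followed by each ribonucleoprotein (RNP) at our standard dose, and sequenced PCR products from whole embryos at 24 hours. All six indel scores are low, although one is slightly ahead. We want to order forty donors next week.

Most people would take the slight leader and place the order. However, these scores may be mostly noise. Injected plasmid appears to remain largely unedited in the cytoplasm, and whole-embryo DNA lets those copies swamp the edited nuclear ones. Remeasure from nuclei before committing.

Inject 10 pg of plasmid into the cell, then separately inject about 3 fmol of RNP into the yolk, twice the usual genomic dose. At 24 hours, homogenize 20 washed, dechorionated embryos in 20 µL of ice-cold buffer (125 mM NaCl, 5 mM MgCl₂, 100 mM glycine, 20 mM HEPES, pH 7.6). Pellet at 10,000 × g. Resuspend in 200 µL of buffer and spin through 200 µL of 1 M sucrose in PBS at 5,000 × g, twice. Each spin takes 8 minutes at 4°C. Digest the pellet with proteinase K, heat-inactivate, amplify with backbone primers and run TIDE.

Support for this approach is limited, so check that the nuclei show more editing than the first supernatant. Then build your donors around the guide that leads at equal doses.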